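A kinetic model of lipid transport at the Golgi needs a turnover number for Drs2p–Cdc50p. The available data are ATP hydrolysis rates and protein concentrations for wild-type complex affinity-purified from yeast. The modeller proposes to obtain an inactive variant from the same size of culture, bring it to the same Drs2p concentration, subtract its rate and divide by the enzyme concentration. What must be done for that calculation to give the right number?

Write the rate per volume of eluate as v = kE + cE + B. Here E is the concentration of complex and k is its turnover number. The term cE covers contaminants that travel with the complex, and B covers those that arrive independently. Either can escape notice on a gel.

An inactive mutant with relative yield r gives rcE + B. Subtracting this leaves kE + (1 − r)cE, which credits some contamination to the flippase. Concentrating the mutant to match gives roughly cE + B/r, so subtraction then removes too much. Both errors vanish when r equals one.

The choice of mutation therefore matters most. Changing the phosphorylated aspartate, as in D560N, makes both Drs2p and Cdc50p scarce in the cells, so r is small. The reason is unproven, and the evidence is qualitative and limited to this complex in yeast. E342Q, in the actuator domain's dephosphorylation motif, abolishes specific activity with r near one. The procedure follows from this.

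1. Build E342Q as the reference. It should still accept phosphate, so reserve D560N for questions that demand no phosphoenzyme.

2. Check expression by growing small cultures alongside wild type and probing equal total membrane protein for each subunit. No change of column will replace protein that is already missing.

3. Measure r as mutant complex per litre divided by wild-type complex per litre. Read it from pilot eluates loaded by equal culture volume against a wild-type dilution series, because normalising to Drs2p erases the difference.

4. Set the culture volume to the wild-type volume divided by r, switching mutants if that is unrealistic.

5. Measure each eluate with phosphatidylserine, both with and without phosphatidylinositol-4-phosphate. Lipid-insensitive contaminants cancel in the difference.

6. Verify that the mutant matches wild type in both subunits and in background per equivalent eluate volume, shows no stimulation, and fails to complement a deletion strain.

The wild-type difference divided by E is then the lipid-stimulated ATP turnover number for the model.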